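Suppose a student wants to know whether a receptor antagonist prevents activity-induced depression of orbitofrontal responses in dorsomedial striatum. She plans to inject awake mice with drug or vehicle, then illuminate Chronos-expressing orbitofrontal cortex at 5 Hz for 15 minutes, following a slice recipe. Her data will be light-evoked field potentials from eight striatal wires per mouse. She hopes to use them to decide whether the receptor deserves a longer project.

**1. Would unchanged responses in the drug group show that the receptor is needed?**

No, because there may be almost no depression to block. In awake mice, this 5 Hz session leaves responses close to those of controls, although a small effect remains possible. Substituting 400 theta-burst pulses in 50 Hz bursts also does little. She should use sustained 60 Hz, which produces strong depression.

**2. How should she run the experiment?**

Outcomes vary among laboratories, and related protocols succeed in other pathways in awake mice, so she should first verify induction in her vehicle animals.

She sets the light for reliable responses, within 8–30 mW, and records a 30-minute baseline using 15 ms pulses at 0.2 Hz. She then gives two five-minute 60 Hz blocks, 14 minutes apart, and records test responses for 30 minutes more. Time-matched controls receive only test pulses.

After averaging the wires within each mouse, she calculates a confidence interval across mice for the difference in change between groups. Clear, lasting depression lets her proceed, while a wide interval calls for more mice. If the groups clearly match, she should confirm that responses can change, for example by trying cocaine (20 mg/kg, intraperitoneal) for enhancement, and then vary stimulation dose, pattern or site.

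**3. Why do the protocols behave differently, and does that alter her plan?**

Why the slice protocols do so little is unresolved. The advantage of 60 Hz might lie in its pattern or its far greater pulse count, and she would choose it either way. The source of the depression matters more to her interpretation. It could involve synapses, cortical excitability or opsin responsiveness, so she must examine evoked cortical spiking before claiming a synaptic role for the receptor. She should establish depression with 60 Hz, then compare drug with vehicle, giving each its own test-pulse controls.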